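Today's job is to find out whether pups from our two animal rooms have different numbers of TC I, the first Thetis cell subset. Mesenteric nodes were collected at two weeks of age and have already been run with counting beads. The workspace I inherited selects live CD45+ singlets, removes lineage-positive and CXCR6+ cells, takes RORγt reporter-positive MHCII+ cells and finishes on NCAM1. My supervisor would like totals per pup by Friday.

That reporter step ahead of NCAM1 worries me. RORγt is barely expressed in many TC I, so I would probably be handing over little more than half the population. Borrowing RORγt-Cre fate-map mice would not help much, as the label skips most reporter-negative TC I.

I'll keep the early cleanup gates, delete the reporter requirement and tighten MHCII to high. All NCAM1+ cells beneath that go into my total. The expected shortfall comes from just one reporter line, so I'll plot our signal within the finished gate to see what holds in each room.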